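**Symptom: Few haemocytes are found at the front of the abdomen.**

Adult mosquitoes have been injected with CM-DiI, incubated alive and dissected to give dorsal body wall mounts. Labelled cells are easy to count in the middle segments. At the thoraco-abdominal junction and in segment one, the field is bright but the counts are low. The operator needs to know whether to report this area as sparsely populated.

**Likely cause:** Cutting damages flight muscle, which then incorporates CM-DiI and outshines the haemocytes beside it. Do not rely on rinsing or fixation to prevent this, and do not pick the fibres away.

**Remedy:** Label fresh mosquitoes and leave them whole. Anaesthetise them on ice, secure them dorsal side up without pressing on the thorax, and move the wings aside. Count promptly by focusing through the cuticle.

**Confirmation:** Dissect those animals afterwards and score the same area again. A lower count beside freshly glowing fibres points to masking by muscle.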